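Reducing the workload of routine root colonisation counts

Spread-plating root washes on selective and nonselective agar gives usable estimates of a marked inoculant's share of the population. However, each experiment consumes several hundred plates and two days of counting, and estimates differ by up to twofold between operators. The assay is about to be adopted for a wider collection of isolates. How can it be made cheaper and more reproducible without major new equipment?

Replace spread plates with drop plating from 96-well dilutions, and count from photographs under one written rule. This should cut plate use roughly five- to tenfold and remove much of the operator variation.

1. Standardise extraction. Fix the root portion, buffer volume and agitation, for example 10 ml of buffered saline and two minutes of vortexing with glass beads. Have two people count the same plates, then process the same wash, to locate the present disagreement.

2. Make tenfold dilutions with a multichannel pipette, transferring 20 µl into 180 µl, mixing ten times and changing tips at every step.

3. Spot 10 µl drops in triplicate from four to six dilutions onto well-dried plates, using the same series for both media. A square plate holds two or three samples.

4. Photograph at a fixed colony size, before colonies merge, using a phone on a stand with constant lighting. Count drops with about 3 to 30 colonies in Fiji or OpenCFU, with sample identities hidden. Aim for around 100 colonies per sample on each medium where precision matters, adding drops at the best dilution, since 100 colonies carry about 10% counting error.

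5. Validate each new isolate. Check that a pure culture gives equal counts on both media, that its competitors do not grow on the selective one, and that counts still agree after growth alone on roots for the full assay period. Plasmid loss varies between isolates and would otherwise look like poor colonisation. Include par-stabilised vectors in this check, since some wild rhizobia lose those too. Unstable isolates need a chromosomal marker or strain-specific PCR of colonies from the nonselective plates. Failing that, divide their selective counts by the fraction retaining the marker when grown alone on roots, as an approximate correction.

6. Run about a dozen samples by both methods before switching, and include a standard mixture from frozen aliquots in every batch. Put spare effort into more plants, as they usually vary more than replicate plates.

For mucoid or spreading isolates, tilt the plate so each drop runs into a track, or keep spread plates. If the marker is fluorescent and stable, and the inoculant exceeds about 10% of the population, scoring fluorescent colonies on nonselective agar gives its share from a single plate.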